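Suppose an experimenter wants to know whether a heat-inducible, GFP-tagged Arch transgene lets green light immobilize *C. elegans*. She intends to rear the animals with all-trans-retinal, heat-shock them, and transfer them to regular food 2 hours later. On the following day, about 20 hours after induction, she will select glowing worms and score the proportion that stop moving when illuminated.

**1. What should she expect, and what would it say about the transgene?**

She should expect no paralysis even from a good transgene. Removing retinal within 3 hours of induction abolishes the response, probably because free retinal runs out before the new Arch can acquire it. Selecting glowing worms is no safeguard, as the protein fluoresces without being functional.

**2. Could she solve this by testing immediately after the transfer?**

No. Even with uninterrupted feeding, the response is absent at 3 hours and reaches only about half the animals at 9. It levels off near 90% at 12 hours. She needs both the wait and a continuing supply of retinal.

**3. How should she revise the experiment?**

She should recover the worms on bacteria containing 500 µM retinal and test at 12–24 hours. If regular food were essential, she could try transferring at 24 hours and testing within a day, checking that schedule in her line against continuous retinal and no retinal, with about 15 worms per group. Nothing here requires regular food, so she should drop the transfer and score at 20 hours on retinal.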